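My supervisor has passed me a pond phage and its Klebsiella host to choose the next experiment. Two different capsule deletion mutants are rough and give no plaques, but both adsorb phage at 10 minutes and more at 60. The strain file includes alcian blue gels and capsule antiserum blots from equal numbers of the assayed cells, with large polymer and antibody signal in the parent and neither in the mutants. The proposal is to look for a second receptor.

I would hesitate if roughness were our only evidence of capsule loss. Rough, resistant mutants, ΔwcaJ included, sometimes hold on to large polysaccharide and remove most phage over an hour while similar mutants remove almost none. Findings on that vary between labs, so it needs checking in one's own strains.

Here the file already supplies the check. Both stain and antiserum detect the parent's capsule and find nothing in the very mutant cultures that bind phage. I can reasonably treat this binding as capsule-independent and proceed with the proposal.

I will delete candidate outer membrane protein and lipopolysaccharide genes individually in one capsule mutant. Each double mutant will be compared with that starting strain at the same cell density, at 10 and 60 minutes, using percent adsorbed = 100 × (1 − free titre / time-matched cell-free titre). A deletion that lowers binding, with binding restored by complementation, will identify a good receptor candidate. Adsorption will be my readout, since the starting strain already gives no plaques. No further capsule extraction is needed before I begin.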